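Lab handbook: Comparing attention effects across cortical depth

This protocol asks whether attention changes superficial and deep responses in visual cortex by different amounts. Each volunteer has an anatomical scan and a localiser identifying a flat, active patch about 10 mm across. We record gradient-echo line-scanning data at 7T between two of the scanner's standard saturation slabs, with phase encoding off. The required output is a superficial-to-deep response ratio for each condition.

1. Measure the line first, using phase-encoded images with functional timing and an unsaturated reference. Soft slab edges can admit tissue far beyond the displayed gap, corrupting the ratio.
2. Begin at or just above your intended positive gap, because some scanners already give roughly 8 mm at +4 mm.
3. Reduce the gap stepwise, entering overlap only while centre signal remains adequate, because narrowing also saturates the line.
4. Compute ratios only if the measured width fits the patch. Expect 6–9 mm. Reaching about 4 mm calls for thin, sharp inner bands plus thick outer ones.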